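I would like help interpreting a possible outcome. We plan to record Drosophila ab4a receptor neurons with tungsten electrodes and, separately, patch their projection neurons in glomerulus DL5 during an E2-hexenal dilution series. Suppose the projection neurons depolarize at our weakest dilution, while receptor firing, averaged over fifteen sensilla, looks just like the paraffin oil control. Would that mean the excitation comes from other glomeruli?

That result would not establish lateral input. Weak ab4a responses to E2-hexenal can escape averaged electrode recordings yet appear in terminal calcium imaging. Pooling across converging axons is the likely reason, although the evidence is confined to one dilution and unmatched genotypes. Check the direct pathway first.

1. Put a confidence interval on odor-minus-solvent firing. Its upper end is the response you cannot exclude.
2. Drive GCaMP6f specifically in ab4a, open the head, and image both DL5 glomeruli by two-photon microscopy at 925 nm and 11 Hz.
3. Work upward through the dilutions used for patching, interleaving oil. Deliver each as three 500 ms pulses separated by 45 s.
4. Average ΔF/F over both whole glomeruli and the three pulses. Look for a signal above oil that increases with concentration.

Keep the spike curves, since terminal calcium is not a direct measure of firing. If the terminals respond at the weakest dilution, conclude that direct input is present. If they do not, report it as undetected and test lateral input separately.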